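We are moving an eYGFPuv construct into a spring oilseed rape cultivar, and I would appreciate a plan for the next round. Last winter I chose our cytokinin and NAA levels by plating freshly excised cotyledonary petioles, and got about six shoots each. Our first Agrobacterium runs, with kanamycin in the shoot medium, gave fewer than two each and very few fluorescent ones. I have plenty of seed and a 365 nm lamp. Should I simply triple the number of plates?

Your hormone levels were chosen on tissue that had never met Agrobacterium. Infection alone can cost around half the shoots and leave the old NAA level too low. Tripling the plates would carry that loss into a bigger experiment.

The other opportunity comes at sowing. In Chinese cabbage, germinating seed on tenoxicam, which dampens plant immunity, gives roughly a third more shoots after infection. Supplying it with the bacteria or afterwards gives no gain. Support for this is slim, and results in Brassica are mixed, so verify it in your cultivar as follows.

1. Sow sterilised seed on medium with 50 µM tenoxicam, and keep that group's later media free of it. Because this is a different crop, also prepare groups treated only during co-cultivation or only during shoot induction, along with solvent controls. Aim for three replicates of 50 explants each.
2. Excise the cotyledons and dip the petioles for about two seconds in Agrobacterium at an OD600 of 0.2. Leave an extra group uninfected to measure the loss.
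3. Co-cultivate in darkness for three days at 23 °C.
4. Move the explants to medium with cytokinin, NAA, silver nitrate and an antibiotic against Agrobacterium. Use one NAA level for the timing groups. On additional infected explants, compare your present NAA with several higher levels at constant cytokinin.
5. Leave out kanamycin, which further suppresses regeneration. Your lamp will identify positive shoots.
6. Keep about ten explants per plate at 25 °C with 14 hours of light. These conditions, like the dip, are starting settings.
7. After 25–30 days, calculate total shoots per explant and fluorescent shoots per explant. Root and genotype the positives, noting their source, because shoots from one explant may represent one event.

Scale up with the best NAA level, and retain tenoxicam if it improves your yield of independent positives.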